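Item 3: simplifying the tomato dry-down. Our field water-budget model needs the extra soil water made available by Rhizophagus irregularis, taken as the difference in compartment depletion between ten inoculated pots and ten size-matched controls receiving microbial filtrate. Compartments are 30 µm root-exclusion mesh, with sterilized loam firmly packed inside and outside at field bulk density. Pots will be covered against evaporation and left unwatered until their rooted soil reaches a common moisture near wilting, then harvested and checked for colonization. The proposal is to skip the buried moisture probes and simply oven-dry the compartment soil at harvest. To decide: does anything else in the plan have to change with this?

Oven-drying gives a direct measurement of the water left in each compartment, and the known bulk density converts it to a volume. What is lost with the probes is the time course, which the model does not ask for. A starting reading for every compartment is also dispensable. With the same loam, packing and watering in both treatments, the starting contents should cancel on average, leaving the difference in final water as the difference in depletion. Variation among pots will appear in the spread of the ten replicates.

The harder question is whether that difference belongs in a field model. Field soil contains no mesh, so the controls represent it only if water crosses the mesh as easily as it crosses loam. Firm packing gives contact at the start, but will that last to near wilting? If it fails, water stranded in the controls would be credited to any hyphae that span the break.

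The plan alone cannot answer this. Experimental evidence, though thin, suggests that mesh in drying loam can act as a partial air gap, possibly through shrinkage, and colonized compartments may dry no further than undivided soil would.

Drop the probes, but calibrate the mesh before using the difference. An empirical setup is replicate fungus-free cores, 5 cm tall at field density, half with mesh at mid-height, dried from the top with tensiometers 1.25 cm above and below the middle. Flag any extrapolation beyond their range. Oven-dry soil from both sides of the mesh at harvest, compare it with the two baselines, and credit the fungus only with drying beyond the no-mesh prediction.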